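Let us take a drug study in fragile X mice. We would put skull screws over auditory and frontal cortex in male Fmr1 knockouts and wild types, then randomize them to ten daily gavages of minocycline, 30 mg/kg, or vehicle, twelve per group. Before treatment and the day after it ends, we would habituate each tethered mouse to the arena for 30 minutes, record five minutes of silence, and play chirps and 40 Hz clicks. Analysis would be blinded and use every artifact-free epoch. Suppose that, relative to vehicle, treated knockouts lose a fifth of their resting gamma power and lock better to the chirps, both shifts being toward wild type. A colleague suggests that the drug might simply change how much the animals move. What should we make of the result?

I take the suggestion seriously because moving raises cortical gamma and can weaken auditory phase locking. A calmer knockout could show both shifts, so they aren't independent confirmations, and keeping every artifact-free epoch mixes still and active periods.

How much calmer would it need to be? Suppose, roughly, that gamma is 50% higher during movement and that a habituated knockout moves 30% of the time. Its average power is then 1.15 times the still level, and abolishing movement altogether would lower that by only 13%. Even if movement doubled gamma, losing a fifth would require time spent moving to fall from 30% to 4%. A mouse active 60% of the time would need both that doubling and a halving of its activity. A more plausible drop, from 30% to 20%, buys only about 4 to 8%. After half an hour of habituation, there is limited movement left to remove.

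Could the drug be sedating them that heavily? Minocycline's half-life in mice is roughly a few hours, so by the next day most of it has cleared. A lasting reduction in hyperactivity is possible, but near immobility is unlikely at this dose. Familiarity with the arena and ten days of handling could also calm the animals, but the vehicle group shares both.

I would therefore read this as minocycline partly normalizing the knockouts' cortical EEG, with movement probably contributing a minority of the gamma change at most. The chirp improvement fits that reading, although I can size its movement dependence less well. Since my figures are rough, I would score movement from video or a floor sensor and compare still epochs, expecting both shifts to persist. The treated wild types will show whether the effect is particular to the knockout.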